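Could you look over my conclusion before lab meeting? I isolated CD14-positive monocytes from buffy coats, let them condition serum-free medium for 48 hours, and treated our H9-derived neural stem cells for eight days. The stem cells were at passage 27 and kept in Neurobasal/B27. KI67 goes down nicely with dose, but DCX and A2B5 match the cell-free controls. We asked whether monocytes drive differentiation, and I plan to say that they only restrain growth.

Your recipients were passage 27 cells in Neurobasal/B27. That medium can mask increases in both DCX and A2B5, and that much passaging can remove the A2B5 response, all while KI67 still falls.

Recover a stock below passage 10 and rerun the eight days in KnockOut DMEM/F-12 with 2% B27. Keep a parallel Neurobasal/B27 arm, using the same monocyte batch, matched cell-free controls and a known inducer in both. Conclude "growth only" if the markers remain flat in both while the inducer works. At lab meeting, present differentiation as unresolved.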